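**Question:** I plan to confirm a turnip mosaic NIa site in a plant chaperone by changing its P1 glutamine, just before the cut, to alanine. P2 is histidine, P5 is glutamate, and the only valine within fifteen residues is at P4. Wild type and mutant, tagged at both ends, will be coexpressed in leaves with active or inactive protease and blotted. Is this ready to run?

**Best answer:** You're asking one residue to shut down a reaction, and modest changes sometimes leave enough for an abundant enzyme to work with. With NIa, a P1 alanine mutant can still be cut, making a correctly identified site look wrong. That probably happens because the protease moves one residue upstream and accepts the alanine as the small residue following the cut.

This route needs a valine at the original P5 to become the new P4. You have glutamate there, and no other valine is close enough to anchor a neighbouring cut in either direction.

The single substitution is therefore the sensible choice. Run your four combinations, probe both tags, and look for fragments that appear with wild type and active protease but are missing from the mutant.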